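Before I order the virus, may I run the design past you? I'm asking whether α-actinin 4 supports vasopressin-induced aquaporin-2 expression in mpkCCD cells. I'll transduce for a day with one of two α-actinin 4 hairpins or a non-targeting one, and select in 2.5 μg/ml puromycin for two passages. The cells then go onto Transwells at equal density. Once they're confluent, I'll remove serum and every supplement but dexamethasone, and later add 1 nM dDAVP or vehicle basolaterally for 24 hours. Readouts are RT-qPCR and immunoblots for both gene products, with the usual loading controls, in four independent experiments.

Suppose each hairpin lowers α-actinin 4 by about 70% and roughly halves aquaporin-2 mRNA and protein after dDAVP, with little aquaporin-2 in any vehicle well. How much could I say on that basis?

Let's follow the signal from the basolateral medium to the band. dDAVP reaches V2 receptors, cAMP rises, aquaporin-2 mRNA accumulates, and protein follows. Vehicle wells contain little, so we are measuring mostly what was induced during those 24 hours.

The first place we could lose signal is the monolayer, since α-actinin 4 helps organise actin at junctions. If the sheet leaked, dDAVP would spread apically, but with usual Transwell volumes even complete mixing would dilute it by only roughly a quarter to two-fifths. From 1 nM, a strong stimulus for these cells, that is unlikely to halve the response. Poor differentiation could matter more, but it would have to be substantial with both hairpins. We retain 30% of the protein, α-actinin 1 can share its structural work, and we seed equally and wait for confluence. A grossly defective epithelium is therefore the less likely explanation. Recording transepithelial resistance and staining a spare filter for ZO-1 would document this cheaply.

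Next, the protein could be degraded, shed in vesicles or left in an insoluble pellet during lysis. Any of those could weaken the band, but none would also halve the mRNA. The matching falls put the main effect at or before mRNA accumulation. Selection is shared with the non-targeting control, and agreement between two hairpins makes an off-target explanation unlikely.

We could therefore say that α-actinin 4 supports vasopressin-induced aquaporin-2 expression in mpkCCD cells, with about 70% depletion roughly halving the induced mRNA and protein. We could not yet say that it acts directly on transcription, as opposed to upstream signalling or mRNA stability, or that it affects trafficking or basal expression. The design answers your question, so go ahead and order the virus. A hairpin-resistant rescue would be a useful later addition.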